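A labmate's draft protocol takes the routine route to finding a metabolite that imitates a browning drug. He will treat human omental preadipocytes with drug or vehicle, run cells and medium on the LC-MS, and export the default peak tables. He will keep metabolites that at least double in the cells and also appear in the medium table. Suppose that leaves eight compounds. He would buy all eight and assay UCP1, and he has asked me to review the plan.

Both of his filters can remove a real mimic. In cultured human preadipocytes, a metabolite can decrease inside drug-treated cells, increase in the medium, and brown the cells when supplied. His doubling rule would reject it. His medium rule could reject it again, since default intensity thresholds discard peaks that are weak but real.

The most useful revision is an extra group receiving a related drug, preferably with the same target, that he has confirmed does not cause browning. He should sample cells and medium at baseline and at 24 hours, with six biological replicates per treatment. After false discovery rate control and removal of medium ingredients and medium-driven changes, he should prioritize metabolites moved up or down by the browning drug alone (Tukey test, p < 0.05). He should then look for each in the raw medium chromatograms, below the default cutoff too.

I recommend replacing the eight-compound order with that drug-specific list, and titrating each compound with vehicle and positive controls while measuring UCP1 and viability.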